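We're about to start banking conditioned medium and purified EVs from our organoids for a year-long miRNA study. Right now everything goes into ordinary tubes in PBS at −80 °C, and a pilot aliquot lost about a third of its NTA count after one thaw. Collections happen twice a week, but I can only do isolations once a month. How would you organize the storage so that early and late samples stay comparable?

I'd bank clarified medium, isolate monthly, and stop storing EVs in plain PBS in ordinary tubes, where adsorption and freezing damage could both explain your loss.

At each collection, spin at 300 g for 10 minutes and 2,000 g for 20 minutes, then freeze at −80 °C in low-binding tubes. Freeze every collection, even on isolation day, so all share one thaw. Keep conditioning time constant, reserve single lots of matrix and supplements, and bank unconditioned medium exposed to matrix as a blank.

Split each isolate immediately. Put the miRNA portion straight into lysis reagent, such as QIAzol, and store it at −80 °C. Keep intact EVs in single-use aliquots in PBS with 25 mM trehalose, 25 mM HEPES and 0.2% human albumin. Albumin adds background, so run buffer blanks for NTA and omit it for proteomics. Test this against PBS on one preparation before committing.

Make a large reference pool of medium now and process an aliquot with every monthly batch to track drift. Extract RNA in batches that mix early and late samples, using a spike-in and one kit lot. If freezer space allows, keep backup medium, so that key time points can be isolated side by side at the end.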